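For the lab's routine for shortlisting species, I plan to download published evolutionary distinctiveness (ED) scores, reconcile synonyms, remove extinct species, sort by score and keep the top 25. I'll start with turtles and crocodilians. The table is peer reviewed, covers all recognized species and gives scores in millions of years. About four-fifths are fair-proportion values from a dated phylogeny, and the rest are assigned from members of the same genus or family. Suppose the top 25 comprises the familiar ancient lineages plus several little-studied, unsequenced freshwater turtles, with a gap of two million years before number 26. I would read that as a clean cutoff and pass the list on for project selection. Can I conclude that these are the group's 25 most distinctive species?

The conclusion requires that a higher score reliably indicate a more distinctive species across the whole table. Reconciling synonyms prevents duplicates, and complete coverage means that no recognized species is overlooked. Removing extinct species without recalculating can understate the scores of their surviving relatives, although the effect is concentrated in those lineages.

The broader difficulty is that the scores share a unit but come from two procedures. Fair proportion divides each branch's length among its descendant species and sums each species' shares. A very high score therefore requires long branches shared with few relatives. A score assigned from a genus or family contains no direct information about the species' own branch, and the unsequenced turtles in the top 25 probably have scores of this kind.

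The resulting error can be large, although studies differ on how far assigned scores depart from tree-derived ones. Suppose that a genus has one sampled species on a branch 80 million years long. Ignoring deeper branches, that species scores 80, and an unsequenced congener assigned its value also scores 80. If the two actually separated 10 million years ago, each should score 10 + 70/2 = 45. The borrowed score is then 35 million years too high, and so is the donor's, because its relative was missing from the tree. Conversely, an ancient unsequenced species in a family of recent radiations could receive far too low a score.

These errors would matter little if assigned species all lay far below the cutoff, but several appear to be on the list, and selecting the highest values tends to collect overestimates. The gap of two million years offers no protection, since plausible errors are much larger and shared assigned values can themselves create clusters and gaps. Recovering the familiar ancient lineages does not test the assignments, and peer review does not make them more precise.

The list therefore cannot be read as the 25 most distinctive species. Before it goes to project selection, each score should be labelled as tree-derived or assigned. The high-ranking tree-derived species can then go forward as the working shortlist, while assigned species, and any close relatives whose rank depends on their omission from the tree, go forward as provisional candidates pending phylogenetic placement.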